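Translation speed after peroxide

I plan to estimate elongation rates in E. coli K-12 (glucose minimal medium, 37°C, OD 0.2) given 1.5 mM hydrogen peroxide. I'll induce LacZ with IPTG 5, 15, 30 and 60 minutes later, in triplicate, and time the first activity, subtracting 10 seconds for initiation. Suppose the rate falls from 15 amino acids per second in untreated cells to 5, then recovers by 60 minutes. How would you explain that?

For LacZ's roughly 1,020 residues, your rates correspond to first activity at about 78 seconds in untreated cells and 215 seconds after peroxide.

Could slower induction or initiation explain that? Your 10-second allowance would have to grow to nearly 150 seconds. Even if it tripled, the corrected rate would be only about 5.5 amino acids per second, so this is unlikely to change the picture.

Stressed cells will also make less enzyme, which could delay its crossing a detection threshold. You can largely remove that bias by plotting the square root of background-subtracted activity against time and extrapolating to zero. With a clear rising curve, it is unlikely to account for over two minutes.

I would read this as a real, reversible slowing of elongation, by about threefold. The likeliest explanation is that peroxide reduces the supply of usable charged tRNA, through tRNA loss and impaired amino acid synthesis in minimal medium, with oxidation of elongation factors such as EF-G possibly contributing. Transcription may slow alongside it, as the two are coupled. Recovery follows as catalase and Ahp, boosted by OxyR, clear the peroxide and the cells restore their pools. Measuring residual peroxide and tRNA abundance and charging at your four time points would test that mechanism.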